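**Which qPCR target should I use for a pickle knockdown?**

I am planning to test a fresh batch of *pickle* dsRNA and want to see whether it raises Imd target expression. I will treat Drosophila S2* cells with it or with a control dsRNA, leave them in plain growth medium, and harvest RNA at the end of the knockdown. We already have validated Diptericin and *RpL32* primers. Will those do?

Go ahead with your Diptericin primers. Your cells receive no immune stimulus, and depleting Pickle in unstimulated S2* cells raises Diptericin expression several thousandfold, which is easy to detect.

The situation in which Diptericins miss Pickle loss is a strong infection of adult female flies, sampled six hours after injection of *Providencia rettgeri* or *Listeria*. There, *Attacin D* is the better readout, though labs differ in their results and you would check it against a known derepressed line. That gives you no reason to replace Diptericin in resting cells.

Set up at least three independent wells for each dsRNA and process them together. Include a no-reverse-transcriptase control, since baseline expression will be low. Calculate ΔCt as the Diptericin Ct minus the *RpL32* Ct, then calculate fold change as 2^(control ΔCt − knockdown ΔCt). A thousandfold increase corresponds to about ten cycles.

If Diptericin barely moves, measure *pickle* mRNA to see whether the knockdown worked, and remake the dsRNA if it did not. If Diptericin rises sharply over the control, accept the batch and use it.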